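A malaria researcher would naturally assume that an engineered parasite is normal while kept on the drug that maintains its transport protein. Yet I read that transport can already be impaired, possibly because expression isn't fully restored. Withdrawing the drug then changes little, and the protein looks unimportant.

Splicing reporters have a similar weakness. A supposedly neutral insert can contain a motif that suppresses a splice site. Measured against it, true suppressors seem idle and inert sequences seem to enhance splicing. In both cases, the reference has already moved in the direction being tested.

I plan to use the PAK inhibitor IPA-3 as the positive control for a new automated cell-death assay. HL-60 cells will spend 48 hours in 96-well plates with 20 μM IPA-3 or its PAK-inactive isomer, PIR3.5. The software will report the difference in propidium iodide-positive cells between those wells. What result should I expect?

My zero is also a treated sample, so whatever it does will be taken off the signal. PIR3.5 stands where the drug-maintained parasites and the neutral insert stand. The analogy tells me to suspect an underestimate, but the size is a particular fact about HL-60. At this dose and time, PIR3.5 kills around 90% and IPA-3 around 30%, although the evidence is narrow and the reason unknown. I should expect roughly minus 60 points, and could easily blame a perfectly good instrument.

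I will make vehicle the zero and run both compounds at 5, 10 and 20 μM, repeating that validation for any new line. I won't take PIR3.5's toxicity as evidence of how IPA-3 kills. Because thinner cultures can accumulate more IPA-3 per cell, I will also fix the seeding density and check uptake after one hour by flow cytometry, exciting unstained cells at 405 nm and reading at 450 nm.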